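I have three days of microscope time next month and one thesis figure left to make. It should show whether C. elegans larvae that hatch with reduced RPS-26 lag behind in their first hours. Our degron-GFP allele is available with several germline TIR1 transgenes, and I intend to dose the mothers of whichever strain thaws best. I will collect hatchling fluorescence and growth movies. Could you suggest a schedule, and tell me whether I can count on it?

Use the sun-1p::TIR1 strain, and give mothers 250 µM IAA for 24 hours starting at L4. This lowers hatchling RPS-26 and slows early growth. Picking by thaw could land you with gld-1p, one line of which leaves hatchling levels normal even at 1 mM.

Before dosing, grow the mothers with ample food at 25°C and no auxin. Leave some untreated as controls, since the tag alone trims body size a little. Hatch all embryos away from auxin. Record GFP per pixel at hatching, where you should find roughly a tenth less. Film at 10-minute intervals and calculate growth from around 2.5 to 6 hours, as the lag mostly fades during L1.

Can you count on it? Not blindly. It works for this protein, but the evidence covers just one sun-1p line, and your stock and plates need their own check. Run a fluorescence-only pilot on many hatchlings beforehand. If there is no drop, examine the auxin and degron. When the drop appears, commit your three days to that strain.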